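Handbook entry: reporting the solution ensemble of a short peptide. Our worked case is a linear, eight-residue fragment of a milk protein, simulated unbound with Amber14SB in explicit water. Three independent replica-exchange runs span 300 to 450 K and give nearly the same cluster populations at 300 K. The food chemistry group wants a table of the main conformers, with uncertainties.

1. Check the topology, because it governs how much agreement proves. In small head-to-tail rings, neighboring ψ angles may have to flip together, so repeats can share a trap. This chain is open, and its torsions can turn individually.
2. Discard equilibration and confirm the usual backbone transitions, to exclude memory of the starting structure.
3. Cluster the 300 K frames together, so that all runs share conformer definitions.
4. Report mean populations with standard errors across runs, since these estimate sampling noise. Hotter ladders and pooled force fields are unnecessary here.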